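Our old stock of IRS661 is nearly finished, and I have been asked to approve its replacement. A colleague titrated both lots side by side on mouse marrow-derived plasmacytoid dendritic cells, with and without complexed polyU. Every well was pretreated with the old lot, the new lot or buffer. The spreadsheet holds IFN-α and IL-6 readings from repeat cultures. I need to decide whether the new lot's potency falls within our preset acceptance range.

Seeing IRS661 and mouse pDCs together reminds me of its traditional 15-mer control. On limited evidence, that oligo can provoke cytokines and push stimulated IL-6 upward, so using it as the reference can overstate blockade. If I were claiming sequence-specific inhibition, I would need an equimolar scramble shown to be neutral on both readouts, including without polyU.

These plates contain just two lots of the antagonist and buffer, however. The 15-mer enters none of my numbers, and a scramble would not tell me whether one lot is as potent as another. I can do a routine potency comparison.

I will subtract the unstimulated buffer baseline and calculate 1 − (lot response / buffer response) at each concentration. Next I will fit four-parameter logistic curves for each culture and cytokine, checking that the lots have similar slopes and plateaus. I will summarize the new-to-old IC50 ratios as a geometric mean with a confidence interval. If that interval sits inside our acceptance range for both cytokines, and the lots agree without polyU, I will approve the replacement.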